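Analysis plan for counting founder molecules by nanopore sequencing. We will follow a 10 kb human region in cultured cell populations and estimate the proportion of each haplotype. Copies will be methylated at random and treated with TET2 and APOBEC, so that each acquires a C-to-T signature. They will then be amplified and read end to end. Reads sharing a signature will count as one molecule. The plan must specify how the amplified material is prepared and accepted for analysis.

Counting requires full-length product, so the PCR after conversion will include 5-methyl-dCTP. Although the signatures are fixed by then, converted DNA of this length amplifies poorly or not at all with standard dNTPs and efficiently with the methylated nucleotide. The cause is unknown, and the evidence is an incidental observation at one human locus, so we will verify the benefit at ours.

Before processing the populations, we will divide one converted sample between reactions with and without the additive. Total cytosine nucleotide, magnesium and cycling will be identical. Both will use nested primers at sites that largely resist conversion on one strand, and a long-range polymerase that reads uracil and accepts 5-methyl-dCTP. We will first try a 1:1 ratio with dCTP, since no optimum is established.

Methylcytosine pairs with G, which preserves the signatures, but effects on fidelity remain open. Methylation in the product is artificial and will not be interpreted biologically.

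We will adopt the additive if it gives a stronger full-length gel band, and standard dNTPs if they do at least as well.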